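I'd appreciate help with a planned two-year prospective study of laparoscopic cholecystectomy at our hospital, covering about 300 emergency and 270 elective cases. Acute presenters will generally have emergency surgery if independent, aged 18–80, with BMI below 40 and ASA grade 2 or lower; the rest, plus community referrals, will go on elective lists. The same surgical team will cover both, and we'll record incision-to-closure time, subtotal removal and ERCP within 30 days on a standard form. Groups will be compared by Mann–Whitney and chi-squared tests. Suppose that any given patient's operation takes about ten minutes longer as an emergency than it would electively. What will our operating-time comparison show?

The observed difference will be the ten-minute emergency effect plus any difference in how long the two groups would take under identical conditions. The main concern is that allocation sends older, heavier and less fit acute presenters to the elective lists, lengthening elective times.

As a rough estimate, suppose a quarter to a third of elective patients fail the emergency criteria, and each takes 10–15 minutes longer because of obesity, adhesions or scarring. That adds about 2.5–5 minutes to the elective mean. Erasing the effect would require those patients to take 30–40 minutes longer on average, which is unlikely. Much of the extra time associated with frailty and comorbidity is anaesthetic and falls outside incision-to-closure. Community referrals also pull the other way, since many have uncomplicated biliary colic and easier gallbladders than acute presenters. Selection should therefore shift the gap by a few minutes without reversing it.

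The second concern is whether variation between operations could hide the remaining gap. With a rough standard deviation of 25–30 minutes, groups of 300 and 270 give a standard error of about 2.1–2.5 minutes. Ten minutes is then at least four standard errors, and seven minutes is about three, giving power of roughly 80–90%. At five minutes, power falls to about 50–65%. Mann–Whitney should perform comparably or better with right-skewed times.

The comparison will most likely show longer emergency operations, by roughly five to ten minutes, with a significant Mann–Whitney result. That gap describes the two pathways as they operate, so it need not equal the effect in an individual patient. Recording age, sex, BMI, ASA grade and referral route will allow an adjusted estimate, along with a comparison restricted to elective patients who meet the emergency fitness criteria.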